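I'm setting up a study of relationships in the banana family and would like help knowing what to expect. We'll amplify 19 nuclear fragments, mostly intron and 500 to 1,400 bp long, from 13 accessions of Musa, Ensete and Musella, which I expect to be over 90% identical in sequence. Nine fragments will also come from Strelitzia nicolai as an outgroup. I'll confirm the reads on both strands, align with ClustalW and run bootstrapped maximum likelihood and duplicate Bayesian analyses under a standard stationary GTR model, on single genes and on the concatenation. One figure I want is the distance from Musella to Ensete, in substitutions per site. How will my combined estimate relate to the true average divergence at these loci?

Your combined estimate should be close to the true average divergence at these loci, with no important bias in either direction.

At over 90% identity, the ingroup sequences should align well, and few sites will have changed more than once. An observed difference of 5%, for example, corrects to roughly 0.052 substitutions per site, and even 10% becomes only about 0.11. Because the correction is so small, the result depends little on the details of the model.

A stationary GTR model does assume that all lineages share one base composition, and differences in GC content can distort branch lengths or draw unrelated taxa together. For that to matter, though, a lineage must have accumulated many substitutions with a strong directional bias. Your sequences are the same at more than nine sites in ten, and changes at the remaining sites will run in both directions, so their GC contents will probably differ by only around a percentage point or less. That would barely affect the distance. Strelitzia has had longer to drift, but it mainly serves to place the root, and the path from Musella to Ensete does not include its branch. The stationary model is adequate here.

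Precision should also be good. Nineteen fragments will give you roughly 15 to 20 kb, so a distance of 0.05 would have a standard error of roughly 0.002 from site sampling. Single genes will scatter more widely, because they are short and differ in rate and ancestry. The concatenated figure is approximately their length-weighted average.

Take the distance as the sum of the branch lengths connecting Musella and Ensete on the concatenated tree, averaging over accession pairs where you have several, and report it with its bootstrap or credible interval. The likelihood and Bayesian values should agree closely, and both should lie slightly above the raw proportion of differing sites.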